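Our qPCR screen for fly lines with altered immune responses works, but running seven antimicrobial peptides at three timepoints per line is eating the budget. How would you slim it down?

I'd cut to three peptides at one timepoint, and save the full panel for hits. Diptericin A for Imd and Drosomycin for Toll capture much of the information. Add Attacin D to catch overactive lines, since Diptericin can miss them six hours into a strong infection. With RpL32 as the reference, that takes you from 24 reactions per replicate set to four, assuming you use one reference now, and from three RNA preps to one.

About 12 hours is a reasonable compromise after a mixed E. coli and Micrococcus luteus challenge, since Diptericin is strong by 6 hours and Drosomycin peaks nearer 24. That mixture can make Attacin D depend on Toll too, though, hiding some Imd regulators. If you only care about Imd, sample at 6 hours with a single bacterium, such as Providencia rettgeri, at a dose that gives a submaximal response, so that you can see increases as well as decreases. Attacin D's advantage may not hold everywhere, so check which transcript exceeds wild type in a pirk mutant under your conditions.

Before switching, reanalyse your existing data using only the proposed genes and each timepoint in turn, and count how many hits you recover. That costs nothing and shows whether another peptide adds something. The main loss will be lines that shut off slowly or are active without infection, so keep a 24 to 48 hour or uninfected sample if negative regulators matter to you.

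Keep three biological replicates of five to ten flies, matched for age and sex, and drop technical replicates in the first pass if your pipetting is consistent. Use 10 µl reactions, or 5 µl in 384-well plates, and include wild type in every infection batch, with a Relish mutant as a check. Set a lenient cutoff, around twofold in any one peptide, and retest hits with fresh flies.

If master mix is still the main cost, multiplexed probes put all four genes in one well, though they only pay off over many plates. For hundreds of lines, a Diptericin-lacZ or Drosomycin-GFP reporter can be cheaper, provided the extra crosses suit your genetics. Give the Diptericin reporter the same pirk check.

Whichever you choose, freeze flies from the dropped timepoints at minus 80°C. You can then extract only the interesting lines without repeating the infections.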